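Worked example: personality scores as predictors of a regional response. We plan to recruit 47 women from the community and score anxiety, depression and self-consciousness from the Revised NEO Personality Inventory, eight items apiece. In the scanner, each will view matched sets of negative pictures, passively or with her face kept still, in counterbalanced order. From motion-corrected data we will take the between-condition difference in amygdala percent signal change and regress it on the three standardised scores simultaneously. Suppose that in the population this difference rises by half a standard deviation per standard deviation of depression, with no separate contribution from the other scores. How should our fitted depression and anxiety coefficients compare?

All three scores are facets of neuroticism, so we should check whether they overlap enough for the regression to credit the wrong one. Such facets typically correlate at roughly 0.5 to 0.65. Taking 0.6 for every pair gives a variance inflation factor of about 1.8, which widens standard errors by about a third without biasing the coefficients. Serious instability would need correlations nearer 0.9, which is implausible for distinct eight-item scales in a community sample.

Depression explains a quarter of the outcome variance, leaving 0.75. With 47 women, each coefficient's standard error is therefore roughly √(0.75 × 1.8/43), or 0.18. The expected gap between depression and anxiety is 0.5, with a standard error near 0.3, so depression should come out ahead in roughly 95% of samples, although the gap will not always be significant. Anxiety alone would correlate with the response at about 0.3, but fitting the scores together removes that borrowed association.

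The depression coefficient should be the larger, near 0.5, and the anxiety coefficient near zero, each give or take about 0.2.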